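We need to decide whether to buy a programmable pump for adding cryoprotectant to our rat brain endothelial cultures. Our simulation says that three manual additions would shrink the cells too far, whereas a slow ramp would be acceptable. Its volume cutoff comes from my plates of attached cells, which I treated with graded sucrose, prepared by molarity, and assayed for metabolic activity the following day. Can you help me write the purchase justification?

Your case rests on a cutoff that may understate shrinkage tolerance. Sugar does not necessarily isolate volume effects, and attached endothelial cells can fare worse in sucrose than in NaCl of the same nominal osmolality. That finding varies between laboratories, so test it before spending.

First, remake the solutions per kilogram of water, since molarity badly underestimates concentrated sucrose's osmolality. Adding about 375 g sucrose or 38 g NaCl brings isotonic buffer to 1500 mOsm/kg. Prepare such pairs every 500 from 500 to 4000, and confirm them with an osmometer.

Next, treat neighbouring wells for 15 minutes. Express activity after 24 hours of recovery relative to each well's baseline, then to identically washed isotonic controls. Where the solutes disagree, recheck the solutions and look for detachment.

Finally, rerun the simulation with the minimum osmotically active fraction set to isotonic osmolality divided by a level tolerated in both series. Better survival in salt alone does not justify relaxing it. If manual additions now pass, verify them experimentally. If they still fail, you have your justification.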